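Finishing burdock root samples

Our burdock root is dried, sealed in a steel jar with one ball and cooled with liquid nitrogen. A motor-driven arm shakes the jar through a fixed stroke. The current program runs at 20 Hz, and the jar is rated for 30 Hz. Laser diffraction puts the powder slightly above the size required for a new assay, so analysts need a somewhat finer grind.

Most people would turn up the frequency, and that is sensible here. Faster settings can give coarser powder when a magnetic field drives the impactor, possibly by cutting its stroke short. This jar is shaken mechanically, so that concern does not apply.

1. Raise the frequency toward 30 Hz, because this generally gives harder, more frequent impacts.
2. Add cycles if needed, cooling between them to keep the root brittle.
3. Remeasure the powder and stop once it meets the requirement, since further milling only adds wear.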